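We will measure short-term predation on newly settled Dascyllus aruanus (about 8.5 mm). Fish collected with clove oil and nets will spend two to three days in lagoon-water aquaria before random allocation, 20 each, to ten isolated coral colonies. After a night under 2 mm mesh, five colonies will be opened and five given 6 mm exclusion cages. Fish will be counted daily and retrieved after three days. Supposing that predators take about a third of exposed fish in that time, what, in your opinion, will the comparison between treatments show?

Caging comparisons were developed largely for sessile or strongly site-attached animals. They rely on the subjects staying put, surviving handling and being countable, so that extra disappearance from open plots means predation. Newly settled Dascyllus aruanus fit these requirements well, because they shelter tightly in one branching coral and feed just above it.

The first concern is that an 8.5 mm fish, only about 4–5 mm deep and much thinner, can pass through 6 mm mesh. The cage therefore excludes larger predators without confining the prey. To erase the contrast, however, caged fish would have to emigrate or be eaten outside at nearly the exposed rate, about six or seven per colony in three days. That is unlikely for fish so reluctant to leave shelter, particularly with isolated colonies and a night to settle. Occasional losses are plausible, and any small predators already living in the branches should be removed before stocking.

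Clove oil and handling could also kill or impair some fish. Two to three days in aquaria allows recovery from anaesthesia and reveals most capture deaths before allocation, while the night under fine mesh covers the immediate stress of transfer. Remaining deaths should affect both treatments similarly. Even a background loss of 10% would give survival of 90% against 60%, leaving a clear difference. Counting fish when the fine mesh comes off provides the proper starting number.

The comparison should therefore show distinctly greater loss from open colonies. As a rough expectation, these will retain 12–14 of their 20 fish, against 18–20 in cages, with the gap widening over the daily counts and confirmed at retrieval. The difference of about 30 percentage points can reasonably be attributed to predators excluded by the mesh, with caged losses estimating the background from handling and straying.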